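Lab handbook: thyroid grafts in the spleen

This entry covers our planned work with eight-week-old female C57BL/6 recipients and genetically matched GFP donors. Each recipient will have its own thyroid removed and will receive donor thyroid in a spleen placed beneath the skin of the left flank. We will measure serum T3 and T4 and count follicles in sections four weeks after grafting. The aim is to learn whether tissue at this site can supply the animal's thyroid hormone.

Resist mincing finely to improve oxygen supply. Pieces of about 0.2 mm injected through a 26G needle are gone within a month, while 0.5–0.7 mm pieces injected through wider needles survive. The cause may be cutting damage or loss during delivery, and steps 2 and 4 guard against both.

1. Move the spleen under the skin a week ahead, keeping its vessels intact. This makes it accessible but is not shown to improve survival.
2. **Cut the thyroid into 0.7 mm pieces.** Blood supply reaches them in about two days. Spleen thickness sets this ceiling, and it has no demonstrated advantage over 0.5 mm.
3. Suspend 1.5 mg per mouse in 75–100 µL of 0.75% hyaluronic acid. This is a workable carrier, with no proven survival benefit.
4. **Inject through a 20G needle**, which accommodates these pieces. Watch for bleeding, and if it occurs, first try 0.5 mm pieces through 23G.
5. Wait four weeks, because follicle counts dip initially before climbing until about week eight. Expect normal T3 and T4 within those four weeks.
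6. Remove the spleen and measure the hormones again. A fall confirms that the graft was supplying them.
7. Section the spleen serially and count intact follicles every 50–75 µm. Look for necrosis too, since dead graft centers would be a reason to cut smaller.

Because results differ between labs, include a size check when setting up. Give separate mice equal masses of 0.2 or 0.7 mm pieces through the same 20G needle. Examine some on day one and the remainder at four weeks. Tissue missing on day one points to delivery or retention, and later loss of only the small pieces points to size. Similarly high counts make fine mincing acceptable with that needle.

Our starting standard is 0.7 mm pieces through a 20G needle.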